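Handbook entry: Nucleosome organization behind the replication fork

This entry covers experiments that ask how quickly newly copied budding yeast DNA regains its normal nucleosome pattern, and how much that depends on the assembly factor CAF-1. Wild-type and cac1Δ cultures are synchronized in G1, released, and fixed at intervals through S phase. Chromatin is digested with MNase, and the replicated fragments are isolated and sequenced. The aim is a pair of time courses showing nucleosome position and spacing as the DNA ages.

The important detail is that a CAF-1 mutant must pass through S phase while being labelled. Release into 50 μM EdU suits wild type, but can trigger the checkpoint and badly hinder replication in cac1Δ. Identical treatment could therefore compare stressed cells with healthy ones, however late you harvest. Use a density shift for both strains.

1. Grow at 30°C with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until DNA is uniformly heavy. The deuterium helps short fragments separate.
2. Arrest with alpha factor for 90 minutes in heavy medium, so that ongoing replication finishes heavy.
3. Filter, wash and hold for 60 minutes in light rich medium with alpha factor, so that precursors become light.
4. Wash and release into light medium at 23°C without EdU. New strands will be light and chemically normal.
5. Fix about every five minutes from 33 to 60 minutes, and at 80, adjusting to cover your strains' S phase.
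6. Digest with MNase, purify the DNA and load into CsCl (1.4 g per gram of Tris-EDTA). To form the gradient, spin in a vertical rotor at 65,000 rpm for 50 hours, 50,000 for 18 hours and 28,000 for 3.5 hours.
7. Collect about 20 fractions. Dialyse and sequence heavy-light (replicated) and heavy-heavy (unreplicated) DNA, giving each digest its own reference.
8. Confirm that early heavy-light reads peak at origins and spread similarly in both strains. Because firing is stochastic, calculate age as the one-sided distance from isolated origins containing half the reads, divided by 1.6 kb/min.
9. Compare promoter-aligned peaks between fractions, and verify spacing with dinucleosome lengths.

Expect roughly a third of EdU's enrichment and no DNA younger than about five minutes. EdU remains better for the earliest events in tolerant strains. Evidence for the incompatibility is qualitative and limited to cac1Δ, so compare S-phase progression and checkpoint activation with and without label before trying lower doses, pulse-chases or other assembly mutants.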